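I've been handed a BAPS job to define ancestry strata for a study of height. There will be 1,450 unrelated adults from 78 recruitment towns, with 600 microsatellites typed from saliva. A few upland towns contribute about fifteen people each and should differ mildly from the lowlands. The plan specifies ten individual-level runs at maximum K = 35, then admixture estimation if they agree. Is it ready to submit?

The only acceptance test is agreement among runs configured identically. That measures the noise within one configuration, and leaves me ignorant of how much the configuration decides. I remember a similar difficulty in NMR binding measurements: the signal from one hydrogen gives a convincing affinity ranking, while another on the same molecule overturns it. The reason is unknown, but watching only the first would never reveal the conflict.

My untested choice is 35. It sounds like mere headroom, but BAPS also lets it restrict how finely people are divided before searching. Ten runs could all miss the upland groups, and I would pass along too few strata, leaving ancestry differences to confound the height analysis.

I'll amend the plan before submitting. First come ten runs clustering towns at K = 30, on the same people, loci and model. Their best log marginal likelihood is a score that I know some partition of individuals achieves. Then I'll raise the individual-level maximum through 100, 300, 500 and 800 until I match or exceed it and see no further gain. If our version can start from the town partition, I'll try that too, and take the strata from whichever solution scores highest.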